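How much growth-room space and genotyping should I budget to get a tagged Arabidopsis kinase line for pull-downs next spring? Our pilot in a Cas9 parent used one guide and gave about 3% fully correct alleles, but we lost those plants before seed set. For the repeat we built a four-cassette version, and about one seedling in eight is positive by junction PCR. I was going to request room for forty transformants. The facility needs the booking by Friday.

A junction-positive rate is a weak predictor of how many plants carry a precise allele, so one in eight cannot set your budget. Nor can you transfer the pilot's 3% to the new construct. Adding cassettes to an efficient guide can depress precise yield severalfold while junction positives stay plentiful, and your forty plants could easily contain nothing usable.

Base the booking on the one-cassette construct. For a 95% chance of at least one event, you need about 3/p transformants, with p the precise rate. At 3%, request space and genotyping for 100, plus a margin because pilot rates are rough and the allele must be inherited. If the four-cassette version were five times worse, the same assurance would take 500 plants.

That penalty is not certain, since few loci have been examined and other labs report mixed outcomes. Check your current positives with primers outside both homology arms, and sequence the full-length products. Keep any correct plant, and grow both constructs together before trusting the larger one for future budgets.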